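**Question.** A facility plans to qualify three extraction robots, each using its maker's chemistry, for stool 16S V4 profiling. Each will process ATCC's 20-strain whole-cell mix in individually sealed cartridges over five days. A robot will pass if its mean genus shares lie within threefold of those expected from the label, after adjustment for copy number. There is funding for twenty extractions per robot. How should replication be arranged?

**Model answer.** Splashing between wells, the familiar hazard of automation, is prevented by the sealed cartridges.

More important is that every replicate would come from the same reference product. Repetition reduces random scatter, but preserves any systematic error belonging to the material, so it can make a mistaken verdict look secure.

This mix can yield upwards of 30% *Bacillus* against a nominal 6%, even with methods that succeed on other samples. The cause has not been identified. A fivefold excess breaches the pass limit, so sound robots could fail on all five days.

Replicates must therefore be spread across independent materials, since a mock's failure may be its own. Give each robot one ATCC extraction and one of another supplier's whole-cell mock daily, making ten. Spend six more on duplicate portions of stool from three donors, and four on blanks. Sequence a matching DNA standard alongside.

Examine each mock separately before averaging anything. If all the robots severely distort one in the same way and recover the other, report the first, but exclude it from both qualification and ranking.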